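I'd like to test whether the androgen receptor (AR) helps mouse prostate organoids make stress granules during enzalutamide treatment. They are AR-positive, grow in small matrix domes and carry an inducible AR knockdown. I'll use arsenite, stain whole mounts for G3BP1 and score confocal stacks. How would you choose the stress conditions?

You are looking for a partial contribution to a process that runs to completion. Given enough drive or time, weakened and healthy systems can arrive at the same endpoint. Campylobacter bacteria with impaired flagella can clump and settle normally in saline, and lag only when detergent is added, possibly because it weakens adhesion.

I suspect that the customary 500 µM arsenite would be your saline, letting depleted organoids pass and AR seem dispensable. In human prostate cancer cells, the knockdown effect disappears above about 100 µM, probably overridden by general stress.

In those cells, enzalutamide allows an otherwise ineffective 20 µM arsenite to induce granules. Knockdown delays them at 30–60 minutes, with catch-up around 75. Organoids may differ, so pretreat controls with 10 µM enzalutamide or vehicle for 24 hours and try 0, 10, 20, 50 and 100 µM arsenite. Look for the lowest dose that works only with enzalutamide. If you find one, compare knockdown and control there at 30, 60 and 75 minutes, shifting those times if the controls assemble more slowly.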